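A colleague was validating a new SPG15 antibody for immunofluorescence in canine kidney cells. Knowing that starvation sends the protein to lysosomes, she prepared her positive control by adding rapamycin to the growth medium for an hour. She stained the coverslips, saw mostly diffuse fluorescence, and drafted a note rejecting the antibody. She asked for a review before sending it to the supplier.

Redo the positive control with an hour of actual starvation before rejecting this antibody. Starvation clears mTORC1 from lysosomes, but rapamycin can lodge it there, where it may shut SPG15 out. In HeLa cells the drug removes even the resting SPG15 puncta, so a good antibody could give exactly this diffuse picture.

Canine cells may behave differently. Stain vehicle, starved and rapamycin coverslips for SPG15, mTOR and LAMP1, and count lysosomal spots at one threshold. Look for a rise with starvation and a fall with rapamycin, then confirm specificity by SPG15 knockdown.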